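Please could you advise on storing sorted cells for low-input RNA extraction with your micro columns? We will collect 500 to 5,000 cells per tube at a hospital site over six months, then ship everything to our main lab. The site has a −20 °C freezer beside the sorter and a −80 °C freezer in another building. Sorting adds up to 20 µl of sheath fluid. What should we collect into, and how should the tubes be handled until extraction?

We recommend sorting directly into the kit's guanidine-based lysis buffer, which inactivates RNases on contact, and storing the lysates at −80 °C.

Prefill 1.5 ml RNase-free, low-binding tubes with the protocol's lysis volume, typically 350 µl, adding reducing agent that day if specified (usually 1% beta-mercaptoethanol). Your 20 µl of sheath is a tolerable dilution at that volume. If your kit uses only 100 µl, scale up to at least 200 µl and increase the ethanol proportionally at extraction. Avoid RNA stabilisation solutions, as so few cells are hard to recover from them.

Check that the stream hits the liquid. Immediately after sorting, cap, vortex for 30 seconds, spin briefly and freeze on dry ice. Transfer the tubes to −80 °C the same day, where they will keep for the six months. Without dry ice, use the −20 °C freezer as a holding place during the session and carry them over in a frozen block.

Ship on enough dry ice to cover a two-day delay, using freezer-proof labels. Thaw only once, making sure any salt crystals have dissolved, then add ethanol and extract promptly, mixing study groups across batches. Carrier RNA can help below about 1,000 cells, but avoid poly(A) carrier for oligo(dT) libraries.

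Before collecting study samples, put a few 500-cell test tubes through the whole process, including shipping.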